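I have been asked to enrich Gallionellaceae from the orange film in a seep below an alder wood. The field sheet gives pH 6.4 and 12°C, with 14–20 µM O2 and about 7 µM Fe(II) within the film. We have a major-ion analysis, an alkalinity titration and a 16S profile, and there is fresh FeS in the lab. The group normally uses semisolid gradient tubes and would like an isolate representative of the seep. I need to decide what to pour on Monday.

First I compare the chemistry where these cells live with the chemistry where they would grow in the tube. A semisolid overlay on FeS gives a growth band with a few tens of micromolar oxygen at most and several micromolar Fe(II). My film has 14–20 µM O2 and little iron, so the usual tubes suit it.

I would choose differently for a mat with around 100 µM of each. The gel would undersupply both, and simply switching to liquid would let cells sink with their oxides onto nearly anoxic FeS. That case calls for liquid over a slanted plug on plain agarose, with an FeS-free shelf to catch the cells. Below about 25 µM O2, semisolid medium remains reasonable, and the gel holds the cells above the plug. I will go ahead as usual.

1. I will match Na, K, Mg and Ca to the seep and check conductivity. The medium gets about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.
2. I will mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave it and pour flat plugs.
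3. I will cover these with medium containing 0.15% agarose, with pH and alkalinity set using bicarbonate and CO2 after autoclaving. The headspace stays as air.
4. I will follow uninoculated tubes for two weeks, measuring O2 by microelectrode and Fe(II) colorimetrically at the expected band depth.
5. I will inoculate serial dilutions of the film and incubate them in darkness at 12°C, comparing bands with the blanks at 14 days.
6. I will estimate the ratio of Gallionellaceae to total bacterial 16S copies by qPCR, remembering that this is not a cell fraction.
7. I will take the best tube through three or four dilution series and check purity, since agarose may feed heterotrophs.

Finally, I will compare the isolate with the seep's 16S profile to see which lineage I caught.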